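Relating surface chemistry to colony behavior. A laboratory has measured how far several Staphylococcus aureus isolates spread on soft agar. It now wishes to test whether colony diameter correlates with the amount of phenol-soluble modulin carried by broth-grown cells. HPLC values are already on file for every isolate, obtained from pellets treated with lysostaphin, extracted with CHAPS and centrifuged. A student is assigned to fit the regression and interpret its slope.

A regression inherits the errors of its predictor, and these values need replacing before the fit. Cleared lysates recover less PSM than washes of intact cells, so they cannot represent the whole cell-associated pool. Adsorption to released proteins or lipids is a plausible but untested cause. A constant proportional loss would inflate the slope's magnitude, while unequal losses could reorder the isolates.

The student should regrow the cultures and extract each 5 ml pellet without digestion. The cells are vortexed for 10 minutes in 300 µl of 6 M guanidine hydrochloride and removed at about 20,000g for 5 minutes. Following cleanup and HPLC calibration with N-formylated standards, the predictor is calculated as follows:

Surface PSM per ml = measured mass / (culture volume × fraction carried forward × fraction injected).

Diameter is then regressed on this value, adjusted for cell density. No general correction factor can rescue the archived numbers, because little is known about how the loss varies among strains. Comparing intact and lysed halves of a pellet reveals its size for a given isolate.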